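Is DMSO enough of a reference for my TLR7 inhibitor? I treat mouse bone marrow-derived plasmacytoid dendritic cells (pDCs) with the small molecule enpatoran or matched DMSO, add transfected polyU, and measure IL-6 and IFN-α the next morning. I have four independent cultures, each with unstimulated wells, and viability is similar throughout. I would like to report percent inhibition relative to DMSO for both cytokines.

Yes, use DMSO. Reference wells can mislead when an oligonucleotide antagonist such as IRS661 is compared with its conventional 15-mer control. That oligo can itself stimulate mouse pDCs and inflate apparent inhibition, so those experiments need a validated, equimolar scramble. Your inhibitor is a small molecule, and your reference wells contain no control oligo, so that problem cannot arise. For each culture and cytokine, subtract the unstimulated DMSO baseline from both stimulated readings, then calculate 100 × [1 − (inhibitor response / DMSO response)]. Report the mean and its confidence interval.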